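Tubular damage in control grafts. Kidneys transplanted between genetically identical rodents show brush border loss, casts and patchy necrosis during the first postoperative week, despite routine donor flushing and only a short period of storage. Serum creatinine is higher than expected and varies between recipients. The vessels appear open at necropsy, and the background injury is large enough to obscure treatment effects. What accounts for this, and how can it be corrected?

This is most likely ischemia-reperfusion injury from preservation and implantation, since rejection is not expected in isografts. The main contributors, in the order I would address them, are these:

- The flush solution may be unsuitable. Saline and Ringer's lack effective impermeants, so cold tubular cells swell even during short storage. In rats, a cold saline flush can do more harm than brief warm ischemia alone. This varies between labs and is less certain in grafts, so check it with the comparison below. Flush and store in UW, HTK or phosphate-buffered sucrose at 4 °C.
- The graft may rewarm during anastomosis, which would also explain the variability. Keep it in cold, regularly irrigated gauze and aim for a consistent sewing time under 30 minutes.
- Retrieval may cause injury through arterial spasm or forceful flushing. Handle the kidney by its fat and flush by gravity at about 100 cm, just until the effluent clears.
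- Recipients may be underperfused. Maintain 37 °C, replace losses with warm fluid, and avoid NSAIDs and aminoglycosides.

Also inspect for a dilated pelvis or urine leak, as either raises creatinine despite open vessels.

First plot existing creatinine values against anastomosis time, since a correlation implicates rewarming. Then compare the current flush with a preservation solution in about four grafts each under identical surgery, using creatinine on days 1 and 3 and blinded PAS histology on days 3 to 5, with uninephrectomized shams as the baseline. If injury persists, flush and reperfuse kidneys in situ to separate flushing from implantation. Resume treatment studies once controls are consistently near baseline.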